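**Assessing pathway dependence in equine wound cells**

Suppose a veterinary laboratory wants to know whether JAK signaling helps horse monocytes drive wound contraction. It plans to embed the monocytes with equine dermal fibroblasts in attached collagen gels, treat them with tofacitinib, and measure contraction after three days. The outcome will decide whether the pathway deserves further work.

The design should include two addition times, because a single dose at casting can conceal an effect. In attached gels of human monocytes and dermal fibroblasts, 1 µM tofacitinib strongly inhibits contraction when introduced at 24 hours, whereas gels treated from the outset still contract strongly. Later is not better for every drug: the TGF-β receptor inhibitor SB-505124 works from the outset but not from 24 hours. Horse cells may behave differently, so the comparison must be made directly.

Treat separate gels at 0 and 24 hours, give each group a matching vehicle control, and read contraction and viability at 72 hours. If neither schedule works, verify that phospho-STAT3 is suppressed before excluding JAK.

Why should the earlier dose achieve less? The cause is unknown. JAK signaling may matter later in the process, but that alone cannot explain the failure. The drug might lose activity, or early blockade might change monocyte differentiation or provoke compensation.

The laboratory should therefore run both schedules, keeping the starting dose if it works and adopting the delay if only that works.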